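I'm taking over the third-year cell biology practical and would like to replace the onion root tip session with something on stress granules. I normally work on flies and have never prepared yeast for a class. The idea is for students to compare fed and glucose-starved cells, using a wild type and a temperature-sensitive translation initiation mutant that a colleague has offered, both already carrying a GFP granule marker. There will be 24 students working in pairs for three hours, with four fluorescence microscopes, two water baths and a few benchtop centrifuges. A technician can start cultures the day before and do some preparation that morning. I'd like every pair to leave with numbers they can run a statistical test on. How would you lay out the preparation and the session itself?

I'd have students treat live cells, then fix them, so granules can't change in the microscope queue. Each pair compares both strains, fed and starved, at the restrictive temperature. Pilot it first, including permissive controls, and ask your colleague about the allele and marker, since some initiation mutants form foci even when fed. Keep the pilot images and spare fixed cells as backups.

Streak plates the week before. The technician grows overnight cultures in synthetic complete medium with 2% glucose at 25°C, then dilutes them to reach OD600 0.5 by class, allowing roughly 2.5 hours per doubling. Prepare 100 ml per strain, adding extra adenine for ade2 strains to reduce autofluorescence. Set both baths to 37°C, or whatever the allele needs, and prewarm the media.

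Keep the shift short, since an hour at 37°C can itself suppress granules. In your pilot, check that shifted wild type responds about as well as unshifted. If the allele needs longer, try an hour at 33°C, started before class.

After a 15 minute briefing, pairs shift four 1 ml samples into prewarmed glucose medium for 10 minutes. They spin at 3,000 g for a minute, wash twice in medium with or without glucose, and incubate in that medium for 10 minutes, as granules can start resolving by 30. Residual glucose is the likeliest cause of failure. A demonstrator adds formaldehyde to 3.7% in a hood for 15 minutes and does the first PBS wash. Students wash again, resuspend in 20 µl and mount 3 µl.

Allow 100 minutes to this point, including centrifuge queues, leaving three 20 minute microscope slots and 20 minutes for analysis. Preset the exposures at 100x, and have students photograph coded slides and score 100 cells per condition on laptops. Waiting pairs can practise on your pilot images.

Each pair can run Fisher's exact test on positive and negative counts, fed versus starved. Then pool their percentages for a two-way ANOVA with pair as a block, pointing out that shared cultures make these technical replicates.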